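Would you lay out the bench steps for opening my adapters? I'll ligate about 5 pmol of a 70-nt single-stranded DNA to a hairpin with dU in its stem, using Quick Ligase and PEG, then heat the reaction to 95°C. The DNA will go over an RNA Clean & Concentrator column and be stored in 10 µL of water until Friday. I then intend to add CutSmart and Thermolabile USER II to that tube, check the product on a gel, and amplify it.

Your plan is right as it stands. Poor opening arises when USER II goes directly into a Quick Ligase/PEG reaction that has been heated and diluted twofold. There, only about a tenth of ligated product is cut, even though free adapter in fresh buffer cuts almost completely. Your DNA will already be off a column and will be digested in CutSmart. Whether the trouble comes from an inhibitor or from unsuitable buffer, you will have left that mixture behind.

1. Ligate and heat as planned.
2. For your scheduled cleanup, add 40 µL of water to 10 µL of ligation, purify on the column, and elute in 10 µL of water. With picomoles of a product around 100 nt, expect to lose about 10%. Store the eluate frozen.
3. On Friday, thaw and mix it. For the digest, combine 5 µL of eluate, 3 µL of water, 1 µL of 10× CutSmart and 1 µL of Thermolabile USER II (1 U/µL).
4. For the gel comparison, set up the remaining eluate in the same way, with water replacing the enzyme.
5. Incubate both tubes for 15 minutes at 37°C.
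6. Take equal aliquots, denature them in loading buffer, and run them side by side on a denaturing polyacrylamide gel. Keep the rest of the digest on ice.
7. Stain and image the gel without saturating the bands. Subtract background and quantify the intact ligated band in each lane.
8. Calculate the cleaved fraction as 1 − (treated intensity/untreated intensity). Expect about 85%, meaning that the treated band retains roughly 15% of the control signal.

You need no second cleanup before digestion and no change of enzyme or adapter. Digest the stored eluate on Friday and take it into PCR as planned.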